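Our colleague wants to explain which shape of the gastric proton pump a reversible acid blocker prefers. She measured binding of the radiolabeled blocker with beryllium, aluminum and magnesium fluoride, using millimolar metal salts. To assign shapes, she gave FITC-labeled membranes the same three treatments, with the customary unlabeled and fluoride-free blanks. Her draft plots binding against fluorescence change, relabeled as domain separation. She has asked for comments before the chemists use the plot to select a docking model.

The aluminum point must come off the domain-separation axis. Under such conditions aluminum fluoride quenches FITC strongly and, it appears, nonspecifically. Real conformational responses are only around 8%, so the artifact can make this state look exceptionally open and send the chemists to the wrong model.

Her blanks do not protect her. Seeing the interference requires label and complex in one sample, and each blank is missing one of them. Demonstrating inhibition would not help, because the complex can inhibit and quench at once. Her aluminum radioligand measurement remains useful, however, and should be interpreted alongside structural evidence.

She should rebuild the fluorescence axis as follows.

1. Equilibrate stirred, labeled membranes at about 7 µg/mL and 37 °C in pH 7.0 buffer containing 1 mM MgCl₂ and no potassium. Set excitation to 495 nm and emission to 515 nm.
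2. Anchor the axis with actual E2P, produced by 5 mM MgCl₂ and 5 mM phosphate. This should gain roughly 8%.
3. Treat separate portions with 1 mM BeSO₄ plus 4 mM NaF, and with 5 mM MgCl₂ plus 10 mM NaF. Expect a comparable gain from the first and a comparable loss from the second. Follow the second for at least seven half-times, a little over eight minutes.
4. Express each response as 100 × (plateau − baseline)/baseline, adjusted for drift and dilution, and set it beside the anchor.
5. Confirm that half-times match those of phosphorylation or inhibition within about a factor of two. Labeled pump cannot bind ATP, so measure activity with p-nitrophenyl phosphate.
6. Expose free dye and denatured labeled membranes to each whole mixture, with pH monitored. Any response signals interference.

The cause of the quenching is not established, and lower doses need their own testing. Aluminum may return only if a fully inhibitory concentration passes step 6. Subtraction is unsafe because free and bound dye may differ. Finally, the chemists should know that this label reports on cytoplasmic domains and cannot establish whether the luminal gate is open.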